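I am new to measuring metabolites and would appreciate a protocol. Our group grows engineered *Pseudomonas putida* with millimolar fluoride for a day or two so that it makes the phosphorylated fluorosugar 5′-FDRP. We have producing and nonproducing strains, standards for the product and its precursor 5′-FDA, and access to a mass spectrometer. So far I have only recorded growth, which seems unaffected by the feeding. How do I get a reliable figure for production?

The standard metabolite protocol keeps the cells and pours away the broth, which in this system probably discards most of the product. It relies on intact membranes confining charged compounds. Fluoride can make part of a population permeable while optical density rises as usual, and whatever escapes collects outside over the incubation. Build your assay around the broth.

1. Take samples just before feeding and roughly 2, 24, and 48 hours afterward. Separate cells from supernatant, retain the wash, and record volumes and dry weights.

2. Prepare standards in spent medium from the nonproducer, covering the submicromolar range.

3. Add known amounts of standard to duplicate pellets before extraction, since hot ethanol and drying may destroy or lose product and inflate the apparent share outside. Check recovery in the liquids as well.

4. Measure 5′-FDRP and 5′-FDA independently in every fraction. The precursor may stay with the cells even when the product does not.

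5. Convert each reading using amount = concentration × volume ÷ recovery, referred to the same volume of culture. Add medium (M), wash (W), and pellet (P), and divide by dry weight. This is your production figure.

6. Report M/(M + W + P) as the proportion outside. When the pellet signal is too low to quantify, use the quantification limit for P and state the proportion as a minimum.

7. After about a day, apply propidium iodide to both strains grown with NaF, with equimolar NaCl, and with neither. Divide fluorescence by cell density. An increase confined to NaF in both strains indicates fluoride damage rather than salt stress or pathway activity.

8. Follow a cytoplasmic marker through the same fractions. If it escapes in the same proportion as the product, suspect lysis. If the product is far more extracellular, consider small-molecule leakage, export, or degradation within cells.

The expectation of mostly external product rests on narrow evidence, and neither the exact ratio nor the way out is known. Measure the distribution again whenever you change host, compound, or incubation time.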